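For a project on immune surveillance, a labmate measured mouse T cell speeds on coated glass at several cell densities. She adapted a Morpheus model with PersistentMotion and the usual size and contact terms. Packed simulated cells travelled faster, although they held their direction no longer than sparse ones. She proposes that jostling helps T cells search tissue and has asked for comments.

Simulated Potts cells can separate into islands of pixels, letting them leak through neighbours and register spuriously high speeds. Faster travel with unchanged persistence is a reason to suspect that here. She should replay the packed runs with each cell distinctly coloured and count the islands belonging to each. Next she should switch on ConnectivityConstraint, leave everything else alone, and redo all densities, making sure lone cells remain realistically motile. Packing may then reduce speed. If the advantage disappears together with the islands, it offers no evidence that jostling helps.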